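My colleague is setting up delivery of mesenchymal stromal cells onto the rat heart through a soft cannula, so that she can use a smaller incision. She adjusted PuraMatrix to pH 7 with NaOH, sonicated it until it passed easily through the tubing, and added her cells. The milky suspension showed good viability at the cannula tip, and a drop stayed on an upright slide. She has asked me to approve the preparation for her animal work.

The telling detail is that base went in before the cells. NaOH aggregates PuraMatrix, and although sonication makes it safe for cells again, expect almost all of that milky material to leave the heart within an hour. The slide cannot reveal this. A cohesive coat probably has to finish assembling on the tissue.

She should omit NaOH and combine peptide in sucrose with cells in Hanks' balanced salt solution just before loading, at 0.8–1.0% final peptide. Such cells withstand the resulting pH 4–5 for an hour. She should then recheck viability through her cannula and confirm one-hour retention on a beating heart.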